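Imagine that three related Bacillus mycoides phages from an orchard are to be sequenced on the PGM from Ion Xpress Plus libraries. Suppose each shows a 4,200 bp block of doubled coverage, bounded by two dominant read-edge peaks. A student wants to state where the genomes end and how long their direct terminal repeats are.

**Does the agreement establish a 4,200 bp repeat?**

No, that is a likely minimum. In such libraries from long-repeat Bacillus phages, even recurring peaks at coverage steps can lie about 75 bp inside a true end.

**Which experiment places the ends?**

Run-off Sanger sequencing of virion DNA does, using outward-facing primers within the repeat, 150–250 bp from each peak.

**What should the student report?**

At both ends, find where the signal roughly halves and Taq adds an untemplated A. Report the bases immediately before those As and the recalculated repeat length.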